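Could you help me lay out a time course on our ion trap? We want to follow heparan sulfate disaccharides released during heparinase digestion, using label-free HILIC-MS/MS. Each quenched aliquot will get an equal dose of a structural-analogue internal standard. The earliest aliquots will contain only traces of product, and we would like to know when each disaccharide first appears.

The usual approach is to divide each peak by the internal standard and trust everything down to where the trisulfated species fades. Its flaw is that ΔUA,2S-GlcNAc,6S can become unmeasurable sooner. This is known from diluted pure standards in analogue-spiked HILIC-MS/MS, probably reflects background from the spike, and is a risk on your trap. Any such background could hide early product or look like it.

Begin the sequence with solvent alone and internal standard alone at your normal dose. Follow with 0.025 pmol of each disaccharide per injection, unspiked and spiked, preferably all in triplicate. Leave late aliquots and strong calibrants until afterwards, and check each product's trace.

A peak in both blanks suggests carry-over or contamination. For a peak only in the spiked blank, another lot, other transitions or a lower dose are worth trying, although the last may reduce precision. If neither has a peak but spiking lowers the response, suspect ion suppression.

Time each product's first detection from when it exceeds a limit set from replicate spiked blanks.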